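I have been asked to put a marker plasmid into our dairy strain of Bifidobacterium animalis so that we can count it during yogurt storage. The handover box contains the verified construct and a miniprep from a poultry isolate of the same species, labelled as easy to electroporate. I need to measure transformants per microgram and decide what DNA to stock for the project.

My instinct says the poultry isolate's methylation must offer some protection, but sharing a species does not mean sharing restriction systems. Foreign methylation can do worse than none, perhaps by creating targets for methylation-dependent nucleases. This donor neither descends from our dairy strain nor has a verified matching pattern. I will therefore retransform the construct into dam⁻ dcm⁻ E. coli and stock DNA from there. Evidence on the penalty's size is thin, so the old miniprep would have to beat that stock in triplicate, at equal doses in the same dairy cells, before I used it.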